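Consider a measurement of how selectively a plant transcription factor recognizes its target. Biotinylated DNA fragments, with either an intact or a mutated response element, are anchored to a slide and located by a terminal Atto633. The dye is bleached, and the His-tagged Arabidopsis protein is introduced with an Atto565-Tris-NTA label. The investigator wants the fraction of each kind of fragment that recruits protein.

In this design, a protein signal at a DNA position has two possible sources. The protein may bind the DNA, or its label may stick to the mapping dye. Background measured between DNA molecules misses the second source, and bleaching leaves a remnant that may still be sticky.

The dye should therefore be cut off before protein is added. Place an NdeI site about six bases from the labeled primer's 5′ end, ensuring that each template is cut only once and keeps its response element and flanks. Map both templates and fiducial beads under gentle illumination. Digest in the chamber with the lasers off, for a time that brought spot loss to a plateau in a pilot. Wash, reimage, correct drift, and reject spots that still fluoresce. Then add protein and score binding at the saved coordinates. Stain a spare digested chamber to verify that the DNA stays tethered.

The evidence for sticking is qualitative and concerns this dye pair on a polystyrene-coated surface. Compare cut and uncut mutant DNA using labeled protein and free label, and omit digestion if they behave alike.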